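A cell biologist would naturally assume that if the calcium chelator BAPTA-AM stops cells clearing damaged mitochondria, that process has its own need for calcium. At the customary dose, however, the drug also stalls autophagy, the cell's general disposal system, and so exaggerates the specific requirement.

An embryologist meets something similar with Smad6 mRNA, used to block BMP signalling in sea urchins. Slightly too much also silences targets of Nodal, probably because the pathways use related machinery, and the embryo changes more than BMP loss can explain. In each case two processes are disabled and one gets the credit.

**Worked case**

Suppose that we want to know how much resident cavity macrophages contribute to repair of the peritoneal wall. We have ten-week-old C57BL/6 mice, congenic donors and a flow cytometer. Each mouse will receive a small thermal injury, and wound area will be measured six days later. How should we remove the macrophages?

The obvious tool, intraperitoneal clodronate liposomes, acts through something that many populations share, an appetite for particles. Any of them within reach can therefore enter the result. Cavity macrophages correspond to the intended pathway, and the liver's Kupffer cells, reached through lymph and blood, to its neighbour. Should both assist repair, the cavity's share will be inflated.

The comparison fails at the remedy. Both earlier reagents can be titrated into a selective range, whereas no liver-sparing dose is established here. Even 0.0625 mg removes most Kupffer cells within 24 hours and appears to deplete the omentum partly.

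Use that dose nonetheless, since it clears resident cavity macrophages without overt neutrophilia: make 12.5 µl of 5 mg/ml stock up to 250 µl with PBS. Sample lavage, liver and omentum at 24 hours, injury and endpoint. Record TIM4-positive fractions alongside totals, because replacements initially lacking TIM4 can restore liver counts. Before assigning any repair defect to the cavity, test whether 100,000–200,000 congenic cavity macrophages, given eight days after depletion, correct it, and check where they settle.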